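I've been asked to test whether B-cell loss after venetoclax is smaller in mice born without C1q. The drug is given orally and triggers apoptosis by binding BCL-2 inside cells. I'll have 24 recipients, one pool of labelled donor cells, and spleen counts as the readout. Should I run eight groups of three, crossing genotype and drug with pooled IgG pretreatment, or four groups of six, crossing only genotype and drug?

I'm leaning on a lifelong deletion, and those can disturb more than the intended function, making it look too important. B-cell depletion by protein A comes to mind. That agent must first form complexes with the mouse's IgG, and its weaker effect in C1q knockouts probably reflects their antibody pool. There I would give both genotypes the same IgG, since even matched totals can hide subclass differences.

But that explanation needs host antibody to be part of how the agent works. Venetoclax is a small molecule that enters the cell and binds its target directly. There is no IgG complex whose quality could differ between strains, so pretreatment would halve my group size to control for a step that doesn't exist.

I'll take four groups of six. I'll calculate depletion against each genotype's own vehicle mean, and report the difference with a confidence interval.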